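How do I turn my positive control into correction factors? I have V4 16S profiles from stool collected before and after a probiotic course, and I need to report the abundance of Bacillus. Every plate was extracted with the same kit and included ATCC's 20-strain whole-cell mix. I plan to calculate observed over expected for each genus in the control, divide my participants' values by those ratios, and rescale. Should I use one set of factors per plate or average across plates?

Hold off on either, because both assume that the control's error also applies to your stool. That particular product can read above 30% Bacillus when about 6% is expected, even with kits that handle other material well. Your correction could shrink the genus you care about severalfold for no valid reason.

Find out whether the error follows the kit or the product. Extract your mock and one from another supplier, at least in duplicate, with your kit and a couple of alternatives. Zymo's whole-cell standard is useful because it also contains Bacillus. Add a matching DNA standard to reveal errors after extraction. Expected shares are cell fraction times 16S copy number, normalised to total one.

If all the kits greatly inflate Bacillus in the ATCC cells but recover the other mock within roughly threefold, disclose the anomaly and derive no factors or kit rankings from it. Report your uncorrected abundances, noting that kits can share biases. If only your kit fails both mocks, revisit the extraction.

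The excess is unexplained and thinly documented, so a Bacillus qPCR and a fresh lot are worthwhile checks.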